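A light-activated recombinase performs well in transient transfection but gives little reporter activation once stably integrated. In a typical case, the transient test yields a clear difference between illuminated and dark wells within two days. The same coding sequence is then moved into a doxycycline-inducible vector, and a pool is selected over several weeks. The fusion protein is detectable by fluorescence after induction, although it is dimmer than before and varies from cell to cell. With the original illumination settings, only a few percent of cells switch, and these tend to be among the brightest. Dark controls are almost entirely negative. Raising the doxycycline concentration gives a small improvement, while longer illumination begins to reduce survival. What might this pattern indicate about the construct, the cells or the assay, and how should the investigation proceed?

The likeliest explanation is that the integrated construct makes too little recombinase. Transfection supplies many copies per cell, so even inefficient activation can be enough. Switching in the brightest cells fits an expression threshold, and the clean dark controls may simply reflect low expression.

The variability suggests integration site effects, silencing during selection or limiting rtTA. A second possibility is the reporter, since a chromosomal target recombines less readily than a transfected plasmid and can itself be silenced. Light delivery comes third, and longer exposure is already toxic.

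I would induce for 48 hours, sort dim, medium and bright cells, and illuminate them identically, keeping dark controls. In parallel, give the pool constitutive Cre. If switching tracks brightness and Cre works well, expression is limiting. If constitutive Cre also fails in cells that received it, replace the reporter. If only light activation fails, even in bright cells, measure the irradiance and try spaced pulses in fresh, phenol red free medium. Score at 72 hours, as switching may now be slower.

For low expression, screen a dozen or so bright clones for both switching and dark leak, and freeze them early. If they fade, rebuild with an insulated multicopy piggyBac vector or a safe harbour insertion. Keep stocks off doxycycline, because leaky recombination is permanent and accumulates.

If the construct is Cre flanked on both sides by PhoCl and ERT2, and it photoconverts but still barely recombines, needing two cleavages may be the limit. Try full-length Cre-PhoCl-ERT2-ERT2, which one cleavage frees, keeping induction low and brief because it leaks more.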